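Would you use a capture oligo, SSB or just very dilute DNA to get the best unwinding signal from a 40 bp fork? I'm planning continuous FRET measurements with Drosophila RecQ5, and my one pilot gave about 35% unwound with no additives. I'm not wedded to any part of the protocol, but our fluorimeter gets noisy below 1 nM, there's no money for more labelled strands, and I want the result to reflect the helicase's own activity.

I'd use an unlabelled capture oligo, with the fork at about 2 nM. Dilution alone leaves you little room above your noise limit, and SSB can stimulate RecQ helicases or compete for the loading tail, which complicates any claim about intrinsic activity. RecQ5 proteins can also promote annealing, so your 35% may reflect a balance between unwinding and rewinding, but check mixing order before assuming that.

1. Make the capture oligo complementary to just the duplex region of the displaced strand, the one with the 5′ tail. The captured product then has no 3′ tail for reloading. Start at 20 nM and compare 10 and 50 nM, since excess single-stranded DNA can sequester the enzyme.

2. Keep your pilot buffer and temperature for the first comparison. Otherwise, a reasonable start is 20 mM Tris at pH 7.5, 50 mM NaCl, 2 mM magnesium chloride, 1 mM DTT and 0.1 mg/ml BSA at 25 °C.

3. Compare two orders at identical final concentrations, initially without capture oligo. Preincubate the helicase for five minutes either with the fork, starting with 2 mM ATP, or with ATP and magnesium, starting with the fork. Meeting ATP first can raise a RecQ helicase's plateau substantially, possibly by favouring a more active form, though RecQ5 may not respond. Keep and report the better order, adding capture oligo as you start the reaction. Titrate the enzyme from about 5 to 100 nM and record for 20 to 30 minutes, closing the shutter between readings.

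4. Run controls without ATP and without enzyme, both containing capture oligo, to set the baseline and reveal strand invasion and fluorescence changes caused by binding.

5. Define 100% by heating the fork with capture oligo to 95 °C, cooling it and reading at the assay temperature. This accounts for any effect of capture on dye brightness.

Choose the lowest capture concentration that gives the maximum plateau without reducing the initial rate. If the plateau stays near 35%, add fresh enzyme to one finished reaction and ATP to another to test for inactivation or depletion.

If every capture concentration inhibits, fall back on 1 to 2 nM fork alone and report initial rates, where reannealing matters least. Save SSB or RPA for asking specifically about stimulation.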